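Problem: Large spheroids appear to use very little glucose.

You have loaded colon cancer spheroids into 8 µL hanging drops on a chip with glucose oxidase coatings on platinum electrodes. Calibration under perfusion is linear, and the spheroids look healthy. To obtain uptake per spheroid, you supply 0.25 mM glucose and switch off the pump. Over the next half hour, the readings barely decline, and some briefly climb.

Likely cause: The electrode senses hydrogen peroxide made by the enzyme. With the pump off, peroxide can linger for hours, so the perfusion calibration overstates the remaining glucose.

Test: Add an enzyme-free, hydrogel-coated electrode to each drop, and run empty drops at your working volume, concentration, and duration. Some chips show little interference. Keep direct calibration if the enzyme-free signal is minor and empty drops read correctly after allowing for evaporation.

Remedy for substantial peroxide:

1. Measure its clearance constant, kP, by stopping flow on peroxide alone.
2. Record spheroids for hours, calibrating before and afterward because peroxide damages the enzyme.
3. Obtain volume V(t) from drop height, and convert background-subtracted current I to y = I·V/V0, where V0 is the initial volume.
4. Fit y = a·exp(−kP·t) + c·exp(−kt). The constant k describes glucose loss.
5. Remove the enzyme's share: kS ≈ k − S/(F·V0), with calibration slope S and Faraday's constant F.
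6. Calculate uptake as kS·C0·V0·exp(−kt), where C0 is the starting concentration.

This model assumes good mixing, linear response, and first-order uptake. It lacks independent validation, so assay harvested drops to confirm rates.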